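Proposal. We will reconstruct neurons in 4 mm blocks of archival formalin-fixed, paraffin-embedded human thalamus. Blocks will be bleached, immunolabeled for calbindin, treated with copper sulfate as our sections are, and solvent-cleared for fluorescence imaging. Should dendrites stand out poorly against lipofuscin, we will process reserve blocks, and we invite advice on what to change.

Review. Your background treatment acts on tissue that already carries its label. In that arrangement the cure can remove what you hoped to reveal, and strengthening it may make matters worse. In cleared blocks, late copper can dim specific staining, probably by acting on fluorophores. Faint dendrites might then be wrongly attributed to antigen loss in storage, and washing may not bring them back.

Change the order first, preferably from the outset. Give bleached, washed, unlabeled blocks three hours in darkness in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Wash with PBS for two one-hour periods and overnight before staining. Suppression survives the remaining weeks.

Since findings elsewhere are mixed, include matched untreated pieces and no-primary controls. Under identical imaging, pretreatment should lower background without lowering background-subtracted calbindin signal, superficially or centrally.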